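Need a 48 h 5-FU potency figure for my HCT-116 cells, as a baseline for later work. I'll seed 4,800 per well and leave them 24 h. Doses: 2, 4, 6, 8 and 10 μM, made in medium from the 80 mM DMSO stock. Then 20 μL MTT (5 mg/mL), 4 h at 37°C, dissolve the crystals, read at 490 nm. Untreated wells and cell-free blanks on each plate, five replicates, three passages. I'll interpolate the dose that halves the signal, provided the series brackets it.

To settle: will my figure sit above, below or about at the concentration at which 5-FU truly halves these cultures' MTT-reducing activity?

The figure is a ratio of treated to untreated signal, so it shifts only if something other than the drug's action alters that ratio. One candidate is the solvent, since the controls receive none. However, 10 μM from an 80 mM stock is an 8,000-fold dilution, giving 0.0125% DMSO. Effects on these cells generally need several tenths of a percent, so the mismatch is negligible.

Reading at 490 nm, away from the formazan maximum near 550–570 nm, lowers the signal. It lowers treated and untreated readings by the same factor, and the blanks remove the background, so the halfway point stays put.

A compressed control reading would push the estimate upwards. With a doubling time of about 20 h, 4,800 cells become roughly 40,000–60,000 over 72 h, which approaches confluence in a 96-well plate. The MTT supplied is ample, however, and the off-peak wavelength helps keep absorbance within the reader's range. Any slowing of growth from crowding is part of these cultures' real activity. Likewise, arrested cells may enlarge and reduce more MTT each, but that matters only if the result is interpreted as cell number.

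The figure should therefore sit about at the concentration that truly halves MTT-reducing activity. Provided the series brackets that point, interpolation across a 2 μM step should add little error compared with variation between passages. It can be reported as the 48 h MTT IC50, with seeding density and medium kept the same in later work.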